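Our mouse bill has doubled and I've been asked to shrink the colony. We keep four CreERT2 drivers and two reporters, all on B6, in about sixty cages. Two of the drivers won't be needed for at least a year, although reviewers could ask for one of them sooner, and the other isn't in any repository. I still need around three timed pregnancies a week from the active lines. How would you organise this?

I'd freeze sperm from both idle drivers and aim for about 30 to 35 cages. Start with the line that isn't in a repository, using two or three proven males. Store the straws in two places, and keep live mice until a test thaw and IVF has produced embryos, or ideally pups. Keep two cages of the driver reviewers might want until the paper is accepted, since recovery and crossing take several months.

For the active lines, keep two breeding cages per driver and reporter, with reporters homozygous where possible. Add eight to ten singly housed studs carrying the driver and two reporter copies, then buy in B6 females. Half the embryos will be useful, and you avoid rearing and genotyping dams. That makes about twenty cages, plus ten or so for females and replacements. CD1 females give larger litters if a mixed embryonic background is acceptable.

For three pregnancies, aim for five or six plugs a week, which usually means pairing ten to twelve females selected in proestrus or oestrus. Reuse those that don't conceive.

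The quickest saving is to genotype before weaning and keep only animals with an assigned use. Replace breeders at six to eight months, and compare the price of purchased females with your cage charges before switching.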